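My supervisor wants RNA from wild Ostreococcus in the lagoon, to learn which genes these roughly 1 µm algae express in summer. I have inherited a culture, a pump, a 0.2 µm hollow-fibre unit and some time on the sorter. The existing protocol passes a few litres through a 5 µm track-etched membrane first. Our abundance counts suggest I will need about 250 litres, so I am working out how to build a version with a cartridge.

The natural move would be to buy a cartridge rated at ten or twenty times the cell width and assume the algae will pass. That treats a mat of fibres like a sheet with holes in it. Tiny cells can be caught anywhere within the mat, and a 20 µm cartridge, even a pleated one, could leave me with only half to two thirds of mine.

My first candidate will therefore be 35 µm pleated polypropylene, which can perform about as well as a 5 µm membrane. Support for that size is slim and comes from a cyanobacterium, so I will buy only a few until I know how Ostreococcus behaves.

Next I will dilute our culture in seawater medium and pump it through the assembled rig at the speed I plan to use. Each candidate gets replicate runs, as does the old membrane. From flow cytometer counts, I will work out:

Recovery = (recovered concentration × recovered volume) / (input concentration × input volume).

The hollow fibres lose cells too, so my deciding number is cartridge recovery over membrane recovery. If it is about one, I keep the cartridge. If it is plainly lower, I try a more open grade. I will then repeat the measurement on 250 litres of lagoon water, because a loaded filter may behave differently from a clean one.

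Such an open filter gives no sharp size fraction, so purity must come from the sorter.

For the RNA, I will put a bubble trap ahead of the hollow-fibre unit and flash-freeze the concentrate within about 20 minutes of starting, working in batches if necessary. Handling can itself lower photosynthesis and nitrogen transcripts and raise chaperone transcripts, so I need an unprocessed control to see what shifts in this alga. Sorting quickly into tubes chilled with dry ice should add little further change.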